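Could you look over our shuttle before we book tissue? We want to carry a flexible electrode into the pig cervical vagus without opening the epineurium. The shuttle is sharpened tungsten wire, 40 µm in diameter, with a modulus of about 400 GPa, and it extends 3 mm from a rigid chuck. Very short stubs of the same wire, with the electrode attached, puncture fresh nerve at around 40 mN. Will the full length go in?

I would not rely on it. A nerve is rounded and mobile, so even a sharp point can slide off or travel sideways with the tissue. The customary pinned-tip factor, K = 0.7, predicts buckling at about 110 mN. With a free tip, your wire carries only 14 mN. Here is my plan.

1. Adopt the fixed-free value, K = 2, before any safety margin. Require π²EI/(2L)² to exceed the puncture force, where E is the modulus, L is the exposed length, and I = πd⁴/64 for diameter d.

2. Change the geometry. At 3 mm you need just over 52 µm, and must then remeasure the force and recalculate. If your target depth allows, expose only 1.5 mm of the present wire, which carries about 55 mN.

3. Shorten or thicken further as needed to cover force scatter and wire tolerance.

4. Film repeated insertions into fresh nerve at surgical angles while logging force. A sudden drop marks puncture, whereas bowing without a drop marks buckling. This check matters because the approach rests on limited evidence from excised ganglia.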